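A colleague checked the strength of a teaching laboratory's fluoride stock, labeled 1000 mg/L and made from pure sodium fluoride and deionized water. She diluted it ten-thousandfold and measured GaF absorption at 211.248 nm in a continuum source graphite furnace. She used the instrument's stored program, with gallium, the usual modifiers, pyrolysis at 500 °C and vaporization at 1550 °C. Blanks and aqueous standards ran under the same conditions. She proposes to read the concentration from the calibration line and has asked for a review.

Heating beyond what GaF needs to form biases a result by activating interferences from other substances in the sample. Calcium that is harmless near 1300 °C can reduce recovery by something like a fifth at 1600 °C, probably through CaF formation. Phosphate gives an overlapping spectrum that becomes stronger with heat. Those effects are only roughly quantified, but they are good reason to run mineral-bearing extracts near 1300 °C and check their recovery.

This stock contains only sodium fluoride and deionized water. It has no calcium to compete for fluorine, no phosphate to absorb at the line and no hydrochloric acid to suppress the response. After dilution, it is essentially the same as the standards. Running at 1550 °C may sacrifice some sensitivity, but samples and standards lose the same proportion, and calibration accounts for it. Her approach is sound, and she can finish in the ordinary way.

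1. Look for the gallium line near 211.20 nm in the saved spectra to confirm that the reagent was in excess.

2. Check that repeated blanks are steady, especially after the highest standard. Even very pure gallium salt can contribute a few hundredths of a milligram per liter of fluoride, which matters at this dilution.

3. Subtract the mean blank from the standards' integrated absorbances and fit a line within the linear range, which extends to roughly 0.4 mg/L. The diluted stock, nominally 0.1 mg/L, should fall among the standards.

4. Average the replicate sample readings, since individual firings can differ by about a tenth. Provided the corrected line passes through zero, calculate c = (A_sample − A_blank)/slope.

5. Multiply by 10,000 and compare the result, with its uncertainty, against the label.

She needs neither a new temperature program nor standard addition. The value from her aqueous calibration is the one to report.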